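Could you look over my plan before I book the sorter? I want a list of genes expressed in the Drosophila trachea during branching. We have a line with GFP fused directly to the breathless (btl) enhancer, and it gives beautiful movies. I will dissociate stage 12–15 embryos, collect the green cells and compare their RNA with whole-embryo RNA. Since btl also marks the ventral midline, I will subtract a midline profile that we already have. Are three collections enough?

Change the label before deciding on replicates. A btl reporter also marks amnioserosa, lateral ectoderm and endoderm. You overlook these in movies because you follow tubes, but the sorter takes anything bright enough, and midline subtraction leaves all three behind. Expect trachealess enrichment of only about twofold.

1. Choose another enhancer, or two labels that overlap only in trachea. Either choice needs the following checks.
2. Image whole embryos at high gain at each of stages 12–15, listing every fluorescent tissue.
3. Pilot several gates. Measure sorted-to-embryo ratios by qPCR for trachealess, a marker of each other labelled tissue, and mesodermal twist.
4. If twist persists, try tighter gates. If another tissue's marker rises as much as trachealess, change the label again.
5. After profiling, check your hits against in situ patterns.

The evidence comes from one reporter, so include your own line in the pilot. If you keep it and enrichment stays modest, call the cells reporter-positive and stain for each candidate before describing it as tracheal.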